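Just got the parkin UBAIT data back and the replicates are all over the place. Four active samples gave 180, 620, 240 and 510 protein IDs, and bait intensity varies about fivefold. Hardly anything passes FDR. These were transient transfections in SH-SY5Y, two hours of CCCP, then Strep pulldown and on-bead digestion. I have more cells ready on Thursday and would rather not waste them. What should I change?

The likeliest culprit is uneven transfection, given the fivefold bait spread in SH-SY5Y. On Thursday, transfect with one master mix per construct, pool the cells the next day, and replate into four dishes. Do the same for ΔGG. These are technical replicates, so confirm hits in an independent batch.

Before then, blot any saved inputs for bait. Variable input points to transfection, whereas even input with variable bait by MS points to capture or digestion.

The next suspect is uneven parkin activation. Use one batch of medium containing fresh 10 µM CCCP, match confluence, stagger dishes so each gets exactly two hours, and check phospho-Ser65 ubiquitin.

For consistent capture, lyse with protease inhibitors and 20 mM chloroacetamide to limit deubiquitination, then use equal protein and bead amounts. Wash the cells well and add avidin, since biotin from the medium competes for Strep-Tactin. Digest everything together, randomize injection order, and only submit if bait on a small bead aliquot agrees within about twofold.

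Your existing data may still yield candidates if you require detection in three of four active samples and use limma, checking that imputation isn't inflating the variance.

If expression stays low or erratic, make a doxycycline-inducible lentiviral pool. Keep some of Thursday's cells back for that.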